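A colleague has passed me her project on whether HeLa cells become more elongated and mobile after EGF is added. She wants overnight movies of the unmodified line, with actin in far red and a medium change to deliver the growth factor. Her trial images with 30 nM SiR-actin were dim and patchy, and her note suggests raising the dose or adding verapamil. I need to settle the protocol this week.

Both suggestions might improve the picture while spoiling the biology. Because SiR-actin stabilises filaments, going up to only 100 nM risks aggregates and blebbing after six hours, well inside my movie. Verapamil can make even interphase cells bleb within the first hour of combined treatment. I would then be measuring how damaged cells respond to EGF.

What I need is SiR-XActin. Despite the similar name, it is another molecule, with far lower affinity, and it stains HeLa cells uniformly without an efflux inhibitor. Cells will get 0.5–1 µM about two hours before the first frame, at 37°C, with no rinse. The medium change is where I could slip, since the signal fades fast once free probe is gone. The EGF medium must therefore contain the same concentration.

I have only the developers' evidence for its gentleness, so I will rehearse the whole night, including staining time. I will take the lowest dose that outlines most cells, check for clumps and thickened fibres, and confirm in transmitted light that circularity and blebbing match solvent-only dishes.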